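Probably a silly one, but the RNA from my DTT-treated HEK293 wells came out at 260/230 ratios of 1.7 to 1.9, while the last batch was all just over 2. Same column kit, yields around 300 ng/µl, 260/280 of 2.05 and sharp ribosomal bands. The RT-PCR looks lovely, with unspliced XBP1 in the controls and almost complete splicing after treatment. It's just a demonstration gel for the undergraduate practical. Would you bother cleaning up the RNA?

No, I'd use it as it is. A 260/230 of 1.7 to 1.9 is fine for routine RT-PCR, and everything else says the RNA is good. The yield is healthy, the 260/280 is where it should be, and the ribosomal bands are sharp. Most importantly, the reaction has already worked and shows exactly the splicing you want the students to see. Another column would just cost you time and some RNA.

The dip is most likely a trace of guanidine salt from the lysis or wash buffer. Guanidine thiocyanate absorbs strongly around 230 nm, so amounts far too small to bother reverse transcriptase can move the ratio, and a little variation between batches is normal. I'd only consider a cleanup if a much lower ratio came with weak or failed amplification.

For the next prep, keep the column clear of the flow-through when you lift it out, and do the dry spin in a fresh collection tube. An extra wash with the final ethanol-based buffer usually helps if you'd like the ratio back above 2.

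For the practical, make enough cDNA for the whole class now and freeze it in aliquots at −20 °C, with the remaining RNA at −80 °C. The products differ by only 26 base pairs, so use a gel of about 3% and allow enough running time to separate them. Save some of the PCR product that worked, along with today's gel image, so you have a backup if anything fails on the day.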